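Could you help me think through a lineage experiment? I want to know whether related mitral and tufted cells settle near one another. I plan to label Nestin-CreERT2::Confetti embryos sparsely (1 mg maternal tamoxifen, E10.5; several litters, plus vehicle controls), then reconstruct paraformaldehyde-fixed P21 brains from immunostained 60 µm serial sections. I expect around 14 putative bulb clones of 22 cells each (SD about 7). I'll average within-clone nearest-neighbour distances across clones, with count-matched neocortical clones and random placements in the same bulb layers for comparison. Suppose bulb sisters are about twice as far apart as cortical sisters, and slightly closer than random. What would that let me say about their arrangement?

The natural reading is that related mitral and tufted cells are widely scattered, with at most a weak tendency to settle together.

What could undo that is counting descendants of separate progenitors as one clone because they share a colour, which would push the result towards random. However, about 14 bulb clones across several litters implies that labelling is rare, so same-colour coincidences should be uncommon, and your vehicle controls check for leaky recombination. Nearest-neighbour distance is also fairly tolerant of an occasional merger: if two tight clusters were pooled, each cell's nearest neighbour would still be a close sister. Strong clustering would remain visible.

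So the reading holds. You could say that putative bulb sisters are about twice as widely spaced as cortical sisters and approach a random arrangement within their layers. The random comparison carries most weight, since bulb and cortex differ in geometry. Call the small departure weak clustering if it falls outside the range of your randomisations, treating clones as the replicates.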